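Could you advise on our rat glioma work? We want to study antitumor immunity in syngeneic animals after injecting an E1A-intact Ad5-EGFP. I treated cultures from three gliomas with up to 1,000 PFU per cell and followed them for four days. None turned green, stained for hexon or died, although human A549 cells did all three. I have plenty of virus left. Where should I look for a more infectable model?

Test your own cultures for E1A first. Mouse tumor cells can stall after expressing it, remaining dark and alive while raising MHC I and CD80 and responding in vivo. That evidence is narrow, and rats need their own check.

Repeat your titration and blot for E1A at 24 and 48 hours, alongside A549 and an immediately washed sample to reveal carryover. Retain every glioma making new E1A. Abandon one only if the top dose is negative while A549 is positive. Then measure both surface markers without EGFP gating, and test treatment in immunocompetent rats.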